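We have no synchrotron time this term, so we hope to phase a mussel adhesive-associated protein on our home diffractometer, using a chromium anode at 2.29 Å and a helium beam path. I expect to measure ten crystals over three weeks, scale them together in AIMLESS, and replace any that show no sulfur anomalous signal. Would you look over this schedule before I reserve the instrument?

Merge all ten unmerged data sets with phenix.scale_and_merge before replacing any crystal, and include those that look blank alone. Routine AIMLESS merging can lose signal that was really measured: on weak, lightly damaged Ric-8A data at 1.77 Å, it yields next to no correct sulfurs, against about nine-tenths with Phenix. Whether that carries over to your protein and chromium source is unsettled, so check for a distinct high-scoring SHELXD group that gives a sensible map after density modification. Reserve extra instrument time only if the Phenix merge remains weak too.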